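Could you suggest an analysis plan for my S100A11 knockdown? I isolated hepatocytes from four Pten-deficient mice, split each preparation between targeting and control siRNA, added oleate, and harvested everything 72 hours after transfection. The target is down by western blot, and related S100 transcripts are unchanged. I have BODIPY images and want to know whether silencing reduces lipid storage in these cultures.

Use the usual paired analysis. Calculate droplet area per cell, average it by condition within each preparation, and report the mean of the four paired differences with its confidence interval.

Hidden loss of S100A10 protein is a concern after weeks or months of S100A11 knockdown in living liver. It is not expected in three-day cultures, so you need no additional group. Evidence for that loss is limited, and labs differ on its consequences for fat, so check liver S100A10 protein yourself if you later treat animals.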